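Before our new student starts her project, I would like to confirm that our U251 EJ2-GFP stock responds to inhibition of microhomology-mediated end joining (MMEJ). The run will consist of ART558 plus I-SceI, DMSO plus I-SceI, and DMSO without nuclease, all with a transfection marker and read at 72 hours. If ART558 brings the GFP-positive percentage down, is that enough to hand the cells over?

Compare ART558 directly with DMSO in the I-SceI wells, and take a reproducible drop at face value. Seed both from one suspension, use a common transfection mix, and match the solvent concentration. At 72 hours, set the GFP gate on the cells without nuclease, correct for transfection using the marker, and divide the ART558 value by the DMSO value.

That comparison becomes misleading when a compound makes the cells fluoresce on its own. Birabresib does so in this very line, which is why an undiminished signal with that drug cannot show that MMEJ is spared. It is also why an untested drug should get its own sample without nuclease.

Your only compound, though, is ART558. This polymerase theta inhibitor lowers the signal in U251 EJ2-GFP cells without producing robust background, and you are looking for a decrease, which added fluorescence could not cause. There is no reason to bring in pre-cut plasmids. Run the three conditions you listed, and if the signal drops, give her the stock.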